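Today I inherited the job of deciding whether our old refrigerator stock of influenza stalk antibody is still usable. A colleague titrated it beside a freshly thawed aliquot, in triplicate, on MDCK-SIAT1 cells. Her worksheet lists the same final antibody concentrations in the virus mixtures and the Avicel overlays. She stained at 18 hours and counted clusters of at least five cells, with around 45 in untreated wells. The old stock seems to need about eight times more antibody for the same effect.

Could the protocol be making a good stalk antibody look weak? That can happen when antibody leaves with the inoculum and the readout is multicellular foci. Infections that get through entry then spread unopposed, and the EC50 can climb about tenfold. It would matter especially if the two samples had been on different schedules.

Her worksheet settles this. Both overlays contained antibody at full concentration, so both samples were present throughout replication, and she applied one counting rule to both. I have no reason to repeat the experiment with different timing.

I'll do the ordinary analysis. For each well, percent inhibition is 100 × (1 − treated foci / untreated foci). I'll fit that against log concentration, check that both curves cross 50% within the tested range, and divide the old stock's EC50 by the fresh aliquot's. If the ratio stays near eight and well beyond replicate scatter, the old stock has lost activity and I'll replace it. My record will specify continuous exposure and the five-cell cutoff.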